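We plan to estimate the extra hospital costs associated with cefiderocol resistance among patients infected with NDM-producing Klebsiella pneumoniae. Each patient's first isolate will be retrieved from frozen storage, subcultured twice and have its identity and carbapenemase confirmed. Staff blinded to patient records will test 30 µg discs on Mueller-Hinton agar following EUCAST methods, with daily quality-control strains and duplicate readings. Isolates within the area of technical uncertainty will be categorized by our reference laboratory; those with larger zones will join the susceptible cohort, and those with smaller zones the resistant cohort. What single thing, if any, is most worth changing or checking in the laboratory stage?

Let's take an isolate from the freezer to its cohort. It could be mislabelled or lose its NDM plasmid, but we confirm identity and carbapenemase after recovery. Unstable resistance from gene amplification could fade without selection, although two subcultures give it limited opportunity and we can hardly use fewer.

On the plate, we might worry about iron, since cefiderocol enters through iron transporters. Iron depletion is required for broth testing, however, and ordinary Mueller-Hinton agar is correct for discs. Blinding and duplicate readings deal with reader bias and slips, while daily controls catch failed discs.

Now we turn a diameter into a category. NDM raises cefiderocol MICs, so many of our isolates will lie near the breakpoint, where a shift of a couple of millimetres between disc or agar brands changes the call. Highly susceptible control strains can remain in range despite that shift, and reading the same zone twice reproduces it. The reference laboratory protects us inside the area of technical uncertainty, but everything just below goes straight into the resistant cohort. As we recall it, EUCAST disc testing tends to overcall resistance in NDM producers, including below that band, though we can't assume a rate for our materials.

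Those patients would then carry their costs into the wrong group. Blinding doesn't prevent this, and the likely result is a diluted cost difference, especially if true resistance is uncommon enough for false calls to make up much of the cohort. Errors among large zones seem less threatening, both because of the direction of that bias and because a larger susceptible cohort would absorb a few.

The main risk is therefore false resistance. We should send the isolates with zones below the uncertainty band to the reference laboratory too, and assign them by broth microdilution in iron-depleted Mueller-Hinton broth before analysing costs.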